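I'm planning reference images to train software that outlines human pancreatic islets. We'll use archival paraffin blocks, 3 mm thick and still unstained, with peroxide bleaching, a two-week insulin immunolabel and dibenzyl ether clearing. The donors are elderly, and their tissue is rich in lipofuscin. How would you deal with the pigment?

You need to remove one kind of fluorescence while adding another, which makes order important. A quencher can harm a label that is already there when it arrives.

Copper sulfate suits your pigment, but used after staining, as on slides, it can weaken labeling in cleared blocks, probably by affecting the fluorophores. Small, faint islets could drop out, and your software would learn to ignore them.

So use copper before the antibodies. Following bleaching and rinsing, incubate for three hours in darkness in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Wash in PBS for two one-hour changes and overnight. The effect will outlast your staining and clearing.

Because labs report differing outcomes, pilot matched pieces with and without pretreatment, including no-primary controls. At unchanged settings, confirm that pigment drops while background-subtracted insulin signal holds.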